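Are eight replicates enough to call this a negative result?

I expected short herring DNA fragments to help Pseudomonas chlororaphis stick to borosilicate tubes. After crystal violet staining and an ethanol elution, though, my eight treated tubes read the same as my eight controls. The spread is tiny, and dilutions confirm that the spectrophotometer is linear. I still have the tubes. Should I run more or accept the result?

Best answer: More replicates would miss the main risk. Ethanol may leave more violet in the treated biofilms than in the controls, erasing a real increase from your readings. Your linearity check only covers dye that reached the cuvette.

Go back to all sixteen tubes, whether or not they look purple. Drain them and elute for an hour in 10% (v/v) acetic acid, using your original volume and reaching the entire ring. Measure at 570 nm with an acid blank. Compare the groups in both fractions before calling anything negative.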